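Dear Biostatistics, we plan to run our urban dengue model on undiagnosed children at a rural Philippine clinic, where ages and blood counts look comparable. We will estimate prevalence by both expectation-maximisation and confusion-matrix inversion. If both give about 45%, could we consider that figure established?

Both methods take the same thing for granted, and estimates that must compensate for a shared false premise can agree while being wrong. Plant virologists meet such compensation when they assume that two reporter colours contribute equally: any imbalance is misread as fewer founding genomes.

Your premise is that rural cases and non-cases each match their urban counterparts. Departures probably get counted as changed prevalence. Both methods tend to run high for dengue, by a fifth or more, so agreement could persuade you to overstate the burden.

Establish the figure with confirmed local diagnoses. Test about 400 random or consecutive eligible children, whatever the model says about them, for ±5 percentage points. Until then, use the mean unadjusted prediction only as a rough guess, and treat individual probabilities as uncalibrated.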